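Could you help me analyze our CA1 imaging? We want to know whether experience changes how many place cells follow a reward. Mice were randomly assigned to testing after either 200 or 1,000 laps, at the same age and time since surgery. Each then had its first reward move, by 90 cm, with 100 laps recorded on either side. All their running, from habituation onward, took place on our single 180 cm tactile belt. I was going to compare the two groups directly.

Your direct comparison is appropriate. Experience becomes hard to interpret when the less familiar belt is also the animal's second environment, because a goal bias can arise there and survive further training. That finding has limited support and varies between labs, so check for it if you ever introduce another belt. Your mice have all run on just one, which means environment order cannot explain a group difference and no extra test is needed.

Take cells with reliable fields in both blocks, find each peak's displacement Δ in centimeters, and calculate d = min(|Δ|, 180 − |Δ|). Using a 15 cm tolerance, label shifts up to 15 cm space-referenced, shifts of at least 75 cm goal-referenced, and the remainder intermediate. Verify that tolerance against your fixed-reward laps. Chance would place one sixth of cells in each referenced class.

Compare the three fractions between groups with the mouse as the unit, and see whether population vector correlations in belt and reward coordinates agree. You can report a difference as an effect of the amount of training on this belt.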